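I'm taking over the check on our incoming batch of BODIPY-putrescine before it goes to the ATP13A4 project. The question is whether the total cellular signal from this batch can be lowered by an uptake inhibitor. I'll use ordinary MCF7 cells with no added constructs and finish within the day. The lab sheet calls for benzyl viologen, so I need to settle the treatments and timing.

Which cells I use decides this. In MCF10A cells overexpressing ATP13A4, benzyl viologen produces no measurable decrease, and I'd need MGBG. Mine are plain MCF7, where it does lower putrescine uptake, and I'm not trying to identify the transporter.

I'll pretreat with 1 mM benzyl viologen or vehicle for 90 minutes, then give 1 µM probe for 2 hours. I'll wash and compare background-corrected fluorescence immediately, checking viability too, so that the cells avoid a long, damaging exposure. I'm following the lab sheet as written.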